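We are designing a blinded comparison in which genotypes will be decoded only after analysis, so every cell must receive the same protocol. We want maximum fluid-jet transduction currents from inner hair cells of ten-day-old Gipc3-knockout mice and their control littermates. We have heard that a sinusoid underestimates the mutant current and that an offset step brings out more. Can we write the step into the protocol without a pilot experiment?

Yes. In these cells at this age, a sinusoid gives an apparent maximum like that of controls, and the same sinusoid gives more after an excitatory step. The protocol follows from how the current arises.

At a fixed voltage, peak current is approximately I = N × i × p, where N counts working channels, i is the current through one, and p is the fraction open. A peak measures full capacity only when p approaches one. In the mutant's crowded bundle, with its extra rows, p probably stays below one at a safe drive.

The obvious way to raise p is a stronger jet. But that can pull the rows apart and reduce the current you are trying to measure. You therefore hold the amplitude constant and change what precedes it.

1. Place a 10–15 µm tip 1–3 µm from the bundle.
2. Use three cycles at 40 Hz, increasing the drive until the peaks flatten while staying below row separation.
3. Record a burst, step toward the tallest row, and record an identical burst. For step size, try working upward from a small value until the second response levels off, with the bundle in view.
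4. Average the first responses to get I₁ and the second to get I₂, then calculate G = I₂/I₁. If N and i stay constant, G equals p₂/p₁. The ratio cannot say which channels contribute: they might sit in the extra rows, or in ordinary rows whose adaptation or mechanics have shifted.
5. Interleave pairs with no step to measure what repetition contributes to G. Give a small stimulus before and after to detect lasting change.
6. Reject sweeps taken after rows separate, and mark responses that never flatten as lower bounds.

Use this sequence for every coded cell, and report I₁, I₂ and G by genotype once you unblind.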